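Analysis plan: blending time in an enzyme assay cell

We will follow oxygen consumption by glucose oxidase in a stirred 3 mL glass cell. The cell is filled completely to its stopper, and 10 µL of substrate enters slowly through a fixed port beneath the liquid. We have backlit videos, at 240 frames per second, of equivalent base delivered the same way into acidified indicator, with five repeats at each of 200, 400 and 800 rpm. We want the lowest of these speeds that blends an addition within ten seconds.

Stirrer speed will be the only factor. Feed height needs to be varied alongside speed when drops fall through air into a small vessel, because a few centimetres can then matter as much as doubling the rpm. Here the port is submerged and the cell is full. Nothing falls and there is no free surface on which feed could linger, so the ordinary speed series answers the question.

1. We will define time zero as the first frame in which base enters the cell. We will confirm from the run records that delivery rate and stir bar were the same throughout.
2. We will select one image region covering as much liquid as possible while excluding the bar, port and oxygen sensor. The same region will serve for every video.
3. For each frame, we will calculate the standard deviation of normalised green intensity across that region. Its average over the closing ten frames will represent complete mixing, provided the trace has levelled off. Recordings that end too soon will be repeated.
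4. Blending time will be the point at which the trace has made 95% of its approach to that level and stays there.
5. We will report individual times, means and standard deviations at each speed. We will use these measured values directly, without assuming that time is inversely proportional to rpm.
6. We will select the lowest speed at which all repeats finish within ten seconds. If the margin is small compared with their scatter, we will collect more repeats before deciding. If no speed qualifies, we will extend the wait before fitting rates.
7. We will run the enzyme assay at the selected speed and check that the sensor signal is steady and the rates are reproducible.

The result will apply to this cell, liquid and delivery rate. Changing any of them will require a new measurement.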